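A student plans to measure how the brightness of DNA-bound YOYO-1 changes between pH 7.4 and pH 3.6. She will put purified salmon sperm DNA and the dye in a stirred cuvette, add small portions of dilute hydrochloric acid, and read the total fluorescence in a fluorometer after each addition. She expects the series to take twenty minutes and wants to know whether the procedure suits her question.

**1. Most people would simply pipette the acid in. When does that cause trouble?**

It does so when imaging formaldehyde-fixed human nuclei, which lose about 40% of their volume in acidified water. Sealing them in fresh glucose oxidase buffer, which acidifies over three to five hours, distorts them much less.

**2. Does that concern apply here?**

No. Purified DNA has no nucleus to shrink, and a bulk reading requires no single-molecule flashes.

**3. What should she do?**

She should add the acid directly, mix, and record pH and fluorescence, allowing for dilution as usual.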